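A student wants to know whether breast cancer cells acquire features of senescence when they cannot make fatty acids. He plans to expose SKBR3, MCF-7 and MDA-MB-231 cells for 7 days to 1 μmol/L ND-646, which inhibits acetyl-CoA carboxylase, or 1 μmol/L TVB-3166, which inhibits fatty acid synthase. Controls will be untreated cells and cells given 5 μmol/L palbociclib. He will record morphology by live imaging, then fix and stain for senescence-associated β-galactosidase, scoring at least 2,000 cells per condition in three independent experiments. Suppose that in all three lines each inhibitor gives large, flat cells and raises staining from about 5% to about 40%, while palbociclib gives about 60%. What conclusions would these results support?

Acetyl-CoA carboxylase makes malonyl-CoA, which fatty acid synthase uses to build palmitate, so the two drugs block consecutive steps of one pathway. Enlarged, flattened cells and senescence-associated β-galactosidase staining are standard features of senescence, and palbociclib shows what a known inducer produces in the same assay.

Might the changes be side effects of these particular compounds? That would require two chemically unrelated inhibitors of different enzymes, each used at a moderate concentration, to produce the same phenotype by coincidence in all three lines. Their shared effect on fatty acid synthesis is a much more likely explanation.

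The results would support the conclusion that blocking fatty acid synthesis for 7 days causes these breast cancer cells to acquire features of senescence. Staining rises about eightfold, from 5% to 40%, a substantial response although smaller than the 60% given by palbociclib at the doses tested. Because the effect appears in HER2-amplified SKBR3, oestrogen receptor-positive MCF-7 and triple-negative MDA-MB-231 cells, it is not confined to one breast cancer subtype.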